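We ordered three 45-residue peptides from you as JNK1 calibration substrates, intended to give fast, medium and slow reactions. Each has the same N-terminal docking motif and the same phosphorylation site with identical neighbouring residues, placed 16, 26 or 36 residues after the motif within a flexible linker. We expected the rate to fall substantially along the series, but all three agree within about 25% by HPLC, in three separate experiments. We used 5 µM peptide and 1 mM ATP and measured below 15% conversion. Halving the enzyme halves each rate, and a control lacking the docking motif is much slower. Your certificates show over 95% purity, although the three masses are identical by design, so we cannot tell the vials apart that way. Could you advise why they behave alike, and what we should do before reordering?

The likeliest explanation is that these spacings really do give similar rates. About 13 to 43 residues downstream of the docking motif, JNK1 rates tend to depend mainly on the acceptor residue and its neighbours, which your peptides share. Distance matters little, probably because a flexible linker reaches from docking groove to active site comfortably throughout that range. This may not hold for every substrate, so it needs checking in yours. Your controls show that the reaction depends on enzyme and docking, but leave two other possibilities open.

A shared step may be limiting the rate. If a docked peptide is nearly always phosphorylated before it leaves, binding or product release sets the pace and hides the spacing. Less likely, the vials could contain the same peptide, which purity and intact mass cannot exclude.

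We suggest these checks before you reorder:

- Confirm identity by MS/MS on each vial, since fragment masses will locate the site. Please also send us the lot numbers so that we can check the synthesis and filling records. A mix-up would call for replacement, though the correct peptides may still react alike.
- Measure initial rates from about 0.2 to 50 µM, keeping the enzyme well below the peptide, and compare kcat/Km. If the rates separate at low concentration, saturation was masking the difference and your existing set may serve. Use measured peptide concentrations, as powder weight includes water and counterions.
- If the curves coincide and the identities are correct, treat the set as kinetically equivalent under your conditions and change the design.

For a fast, medium and slow series, we would keep one spacing and vary the site. Try serine for fast, threonine with the same neighbours for medium, and threonine with less favourable neighbours for slow, always keeping the following proline. Placing the site upstream of the motif should make it much slower, though it may not react to completion. Varying the docking motif is a good alternative, using the intact motif, a version with one key basic or hydrophobic residue replaced by alanine, and your existing motif-free control. Screen four to six variants at small scale, since their rates are hard to predict and neighbours can outweigh the serine advantage, and give each a distinct mass.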